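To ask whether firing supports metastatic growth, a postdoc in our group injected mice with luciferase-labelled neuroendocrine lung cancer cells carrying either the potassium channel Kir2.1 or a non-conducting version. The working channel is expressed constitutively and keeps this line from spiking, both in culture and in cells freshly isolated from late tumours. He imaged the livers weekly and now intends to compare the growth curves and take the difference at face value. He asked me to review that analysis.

The natural first move is to compare bioluminescence over time between the two groups, and here that is correct.

Silencing experiments can mislead when the inhibition is lifted before growth is measured, as when cells spend a day in tetrodotoxin and are washed for injection. Having adapted to silence, they may become hyperactive and grow better than controls. His channel is always expressed, and the cells remain silent in late tumours. There is no release to trigger that overshoot, so he has no need for a withdrawal experiment.

He should measure photon flux over the same liver region at a consistent time after luciferin and take logarithms. He should then fit group, time and their interaction in a mixed model that accounts for repeated imaging of each mouse. The interaction estimates the difference in growth rate, which he should report with its confidence interval.

Slower growth with the working channel would support the view that electrical activity promotes metastatic growth in this line. I would approve the analysis as proposed.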